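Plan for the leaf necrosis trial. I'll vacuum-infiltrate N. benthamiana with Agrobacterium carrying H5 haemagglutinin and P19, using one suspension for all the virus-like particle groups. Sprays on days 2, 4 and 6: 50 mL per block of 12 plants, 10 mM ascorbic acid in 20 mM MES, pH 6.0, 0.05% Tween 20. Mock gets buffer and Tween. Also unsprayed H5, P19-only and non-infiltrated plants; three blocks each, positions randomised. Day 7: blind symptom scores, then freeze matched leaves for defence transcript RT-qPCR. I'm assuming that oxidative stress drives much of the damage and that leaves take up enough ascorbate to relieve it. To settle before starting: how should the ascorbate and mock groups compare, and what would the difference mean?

Let's put the timeline on the board. Every H5 plant gets the same suspension on day 0, and spraying starts on day 2. The mock matches the wetting, buffer and Tween, and with both sprays adjusted to pH 6.0, ascorbate is the only meaningful difference.

Could we get healthier leaves simply because they make less H5? That would require ascorbate to cut gene transfer or expression substantially. By day 2, much of the T-DNA transfer has happened and expression is under way. We are then applying a normal leaf metabolite, buffered, at a concentration with no obvious reason to shut down translation or P19 activity. A large fall in H5 is unlikely, and tissue that stays alive may well retain more. An H5 immunoblot on the frozen leaves would confirm this cheaply.

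Next we check whether the dose is meaningful. Fifty millilitres at 10 mM is 500 µmol, or about 40 µmol per plant per spray. Leaves hold roughly a few micromoles per gram, so even partial uptake is appreciable, especially for the small apoplastic pool. Ascorbate does oxidise in solution, so we make it fresh each time.

On your assumptions, we should see less necrosis and lower day 7 scores with ascorbate than with mock, probably as partial protection. Oxidative stress and cell death associated defence transcripts should generally fall too, although not every defence gene will, since Agrobacterium and the secretory load remain. Mock should resemble unsprayed H5, with P19-only plants much less affected and non-infiltrated plants healthy. We compare blocks, since those are what we spray, and sample the same leaf positions. That difference would mean that ascorbate relieves the damage accompanying H5 expression, supporting a contribution from oxidative stress without identifying the source of the oxidants. We can go ahead as planned.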